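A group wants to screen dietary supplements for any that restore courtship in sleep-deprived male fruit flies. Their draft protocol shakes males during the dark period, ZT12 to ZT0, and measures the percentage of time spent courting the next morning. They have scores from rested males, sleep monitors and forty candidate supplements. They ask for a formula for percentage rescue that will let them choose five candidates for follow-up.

Let R be mean courtship in rested males, V that in shaken males on plain food, and X that in shaken males given a supplement. Then

Percentage rescue = 100 × (X − V)/(R − V).

Everything depends on the denominator. Males shaken only from ZT12 to ZT0 court nearly normally, so R − V approaches zero and the ranking would reflect noise or unrelated stimulation. Moving the window to ZT16-ZT4 opens a gap, and 16 hours opens a large one. The screen should therefore use ZT12-ZT4, at about 15 seconds of shaking per minute.

Next consider what the gap contains. As a working model, write R − V = S + M, with S due to lost sleep and M due to mechanical stress. A supplement could relieve either. Suppose M depends on time since shaking ended and on the total delivered:

Total = window length × fraction of time shaking.

The screening schedule delivers 16 × 1/4 = 4 hours. A control running from ZT20 to ZT4 at 30 seconds per minute delivers 8 × 1/2 = 4 hours and stops simultaneously. M thus cancels between them, and much stronger courtship in this control points to prolonged sleep loss. Shaking controls the day before would let M fade, spoiling the cancellation.

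R, V and X must also share a test time. Begin ten-minute assays about half an hour after ZT4, starting with roughly 24 males per group. Detecting partial rescue may take more.

Interpreting S as sleep need requires rebound, so check that parallel males sleep more afterward than during the same hours before deprivation, and record their lost sleep too. Because immobility also lowers scores, confirm that deprived males still walk, even if slowly.

The schedule evidence covers just one strain, in small chambers with decapitated virgins. Verify the gap on plain food before screening, and report rescue as specific to that schedule.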